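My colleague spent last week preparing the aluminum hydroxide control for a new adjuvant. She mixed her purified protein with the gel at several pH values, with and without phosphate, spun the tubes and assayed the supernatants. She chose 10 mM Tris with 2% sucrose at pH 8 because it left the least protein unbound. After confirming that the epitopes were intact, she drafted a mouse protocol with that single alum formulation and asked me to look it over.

Her assays were sound, but I would change the buffer before any mice are injected. She never examined ionic strength, which is half the sum of each ion's concentration times its squared charge. Hers is roughly 5 mM, and lower if a gel supplied in water dilutes it. With so little salt, well-loaded alum can be a weak adjuvant, handing the newcomer an undeserved lead.

If she can afford only one alum formulation, it should contain 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8 as injected. She should verify adsorption and epitopes again and prepare every batch on the same timetable.

Ideally, she would also try PBS, even though phosphate may displace some protein, and let antibody responses decide. That means holding aluminum constant, testing three antigen doses in tenfold steps, including unadjuvanted protein and bleeding after each immunization.

The benefit of salt has not been established across antigens. Retaining her original recipe as an extra arm would show whether it matters for hers.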